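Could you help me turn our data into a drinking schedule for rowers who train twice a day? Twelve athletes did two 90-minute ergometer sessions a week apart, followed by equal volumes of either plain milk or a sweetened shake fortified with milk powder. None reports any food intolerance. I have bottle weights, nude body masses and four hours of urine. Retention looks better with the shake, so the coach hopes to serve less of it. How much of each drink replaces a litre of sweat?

The usual calculation divides the deficit by (intake − urine)/intake, but that fraction counts stool water as retained. After hard exercise, concentrated milk drinks can be malabsorbed even by people who normally tolerate milk. Unabsorbed carbohydrate holds water in the bowel, so you could end up serving less of the drink that loses more.

Hold off on smaller servings. Treat your figures as upper bounds and ask about bowel movements, including later diarrhoea. One extra 600 g loose stool among four rowers erases about 120 ml of mean urine savings.

Then repeat both sessions, weighing stools separately from urine. Take water consumed as drink mass minus solids, plus any other water, and calculate:

Retained water = water consumed − urine − (stool mass × water fraction) − sweat and respiratory losses.

Compare drinks within each rower at fractions from 0.75 to 0.90. If the ranking flips, different servings are unjustified. Evidence is too thin for a standard correction, so base provisional volumes on these balances and test them, since changing the serving also changes the carbohydrate dose.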